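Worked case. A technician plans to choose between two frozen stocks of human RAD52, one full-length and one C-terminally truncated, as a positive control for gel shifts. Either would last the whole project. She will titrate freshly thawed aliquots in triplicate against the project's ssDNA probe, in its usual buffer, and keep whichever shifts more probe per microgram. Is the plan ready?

Two oligomeric samples are being ranked without knowing their composition. Activity in such samples reflects the mix of assemblies as well as the sequence, so explaining a difference can be hazardous. RAD52 truncations can look defective merely because they contain more closed rings and fewer of the tighter-binding open ones. This varies between laboratories, and anyone assigning a function to the missing residues should check by cation exchange and electron microscopy, then compare matching forms.

The technician, though, is choosing between the very stocks she will use. Their ring proportions may well differ, but any effect is part of the performance she wants to measure. The better stock is better whatever the reason. She should run the titrations as planned and keep the winner.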